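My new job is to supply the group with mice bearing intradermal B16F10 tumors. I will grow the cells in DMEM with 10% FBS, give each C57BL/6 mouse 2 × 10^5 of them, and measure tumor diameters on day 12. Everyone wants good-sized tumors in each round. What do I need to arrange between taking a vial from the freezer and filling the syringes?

My instinct would be to fill the dishes and take a black pellet as a sign of healthy melanoma cells. That would be a mistake. With this route and strain, black cells give smaller tumors on day 12 than gray or white cells, a finding that holds for one stock if not more. Dishes that are about 80–100% covered give black pellets, and sparser ones give pale pellets.

My main task is therefore never to let coverage exceed 80%, about 6 × 10^6 cells in a 10 cm dish. I will split first at 50–60%, replate 1.5 × 10^6 cells in 8 mL, and carry them through 3–5 passages. That means nearly daily splitting, so I need weekend cover.

Before each injection, I will confirm a pale pellet and at least 95% viability. Thinning out a darkened culture might restore its tumor growth, but that has not been shown. I will keep spare vials, and restart from one whenever a culture goes black, however well it counts.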